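How long must you wait before believing a negative? Many blood-brain barrier models made from human stem cells form a tight layer in two days. Those from mouse embryonic stem cells take about a week, and nobody knows why. Tested on the human schedule, perfectly capable mouse cultures appear leaky.

Likewise, Toxoplasma survival under a drug is measured by counting holes that the parasites make in a sheet of host cells. Certain mutants survive but multiply slowly, leaving no holes at one week and many by twelve days. The biology differs, but both tests end when a faster case would be ready.

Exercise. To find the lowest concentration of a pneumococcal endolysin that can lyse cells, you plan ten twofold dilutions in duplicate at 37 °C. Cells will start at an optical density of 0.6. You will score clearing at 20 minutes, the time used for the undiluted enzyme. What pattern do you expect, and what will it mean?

Solution. The undiluted enzyme sets the pace, as the human cultures and fast parasites did. The dilute wells are the stragglers. Expect clear wells at the top of the series and cloudy ones below, with a boundary that may move downwards if you wait. Reading it at 20 minutes risks overestimating the enzyme required.

The parallels cannot tell us the curve's shape, which is a fact about endolysins. Lysis is often sigmoidal, and dilution, like mutation, lengthens the initial lag. A weakened reaction can stay nearly flat for over an hour and then fall steeply.

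Record for at least three hours, extending unfinished curves, and correct against enzyme-free cells. Fit each completed curve with a logistic sigmoid having plateaus A1 and A2, midpoint t0 and width τ. For every concentration, report the lag, t0 − 2τ, and separately the maximal rate, (A1 − A2)/(4τ).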